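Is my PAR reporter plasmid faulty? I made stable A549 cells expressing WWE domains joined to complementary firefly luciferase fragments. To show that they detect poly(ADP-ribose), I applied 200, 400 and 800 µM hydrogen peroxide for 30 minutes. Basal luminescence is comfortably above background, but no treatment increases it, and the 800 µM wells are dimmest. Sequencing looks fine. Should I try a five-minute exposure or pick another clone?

Try much less peroxide before either change. Your entire series lies above the expected working range of about 12.5–50 µM. Beyond that, light output drops even while PAR remains present. Oxidative interference with the luciferase readout is suspected, but unproven.

Plate 5,000–20,000 cells per well in a 96-well plate, allowing about eight wells per condition. Alongside, plate a matched line with the nonbinding R163A mutation in the WWE domain on the N-terminal fragment.

The next day, apply a twofold series spanning roughly 3–200 µM, because A549 cells may have their own optimum. After 30 minutes, switch to medium containing 150 µg/mL D-luciferin, wait four minutes, and read.

Calculate mean treated signal divided by mean vehicle signal separately for each line and dose. An increase confined to the sensor indicates PAR, whereas a decrease shared with the mutant indicates interference. Choose your positive control from the ascending part of the curve. Finally, verify that inhibiting PARP reduces the response and inhibiting PARG, which degrades PAR, increases it.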